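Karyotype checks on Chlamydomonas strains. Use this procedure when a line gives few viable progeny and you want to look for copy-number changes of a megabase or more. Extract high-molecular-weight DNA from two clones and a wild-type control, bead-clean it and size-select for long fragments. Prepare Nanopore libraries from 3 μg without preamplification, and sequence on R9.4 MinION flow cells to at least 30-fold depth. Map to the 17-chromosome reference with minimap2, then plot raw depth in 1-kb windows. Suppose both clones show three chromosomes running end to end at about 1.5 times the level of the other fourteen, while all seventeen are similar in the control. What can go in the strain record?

Between the cells and the depth plot, DNA can be lost through incomplete lysis, bead cleaning, size selection and unequal sequencing. Those losses depend on fragment length and local sequence. The fragments are far shorter than chromosomes, so there is little opportunity to favour three whole chromosomes by 50%, particularly without amplification and with a level control.

At mapping, repetitive reads can land on the wrong copy, and organelle reads can pile up on similar nuclear sequences. That produces local spikes and dips. To explain your result, it would have to add half as much coverage again across megabases of unique sequence, stop at chromosome boundaries and spare the wild type. With long reads, that is not credible. Individual 1-kb windows will be noisy, but each chromosome's median will easily distinguish roughly 45-fold from 30-fold depth.

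What does get left behind at extraction is the amount of DNA per cell, so depth gives only ratios. An extra chromosome in a haploid would give twice the baseline, whereas 1.5 suggests three copies against two. A haploid culture with each extra chromosome in half its cells could look the same, but that proportion would have to recur for three chromosomes in two separate clones. A diploid background is much simpler, and it also explains the few viable progeny, since crossing it to a haploid would give a roughly triploid meiosis.

You can record that both clones are aneuploid, with whole-chromosome gains of the three named chromosomes at about 1.5 times baseline depth, most consistent with a diploid carrying three trisomies (2n + 3, or 37 chromosomes). Mark the absolute ploidy as inferred until DNA content has been compared with known haploid and diploid cells by flow cytometry, ideally using gametes to avoid replicating cells. Note the karyotype as the likely cause of the poor crosses.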